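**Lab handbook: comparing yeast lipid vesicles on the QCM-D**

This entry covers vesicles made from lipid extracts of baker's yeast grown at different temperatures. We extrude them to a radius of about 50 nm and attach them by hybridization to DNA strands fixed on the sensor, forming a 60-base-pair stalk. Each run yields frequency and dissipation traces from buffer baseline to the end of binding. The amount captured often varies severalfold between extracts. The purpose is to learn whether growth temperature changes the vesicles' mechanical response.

Compare extracts using a, the multiplier in ΔD = a|Δf|^0.85. Do not use final ΔD/|Δf| values or their linear extrapolation to zero. Vesicles on stalks disturb the liquid around one another even on a sparsely filled sensor, so ΔD rises as about coverage^0.85 while |Δf| rises proportionally. Tenfold less binding thus inflates the ratio by about 40%, and there is no observable limiting value for an intercept to estimate.

1. **Standardize the runs.** Use one buffer, stalk, overtone and frequency normalization, since each affects a. Work near 35 MHz, where the scaling is best established.
2. **Reset both baselines immediately before adding vesicles.** Leftover signal from the DNA would distort the exponent.
3. **Select and bin the binding phase.** Begin where both signals stand clear of noise and drift, and stop at the plateau. Binning prevents the many late readings from controlling the fit.
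4. **Find the slope β of log ΔD versus log |Δf| for each run.** A straight line near 0.85 shows that the model suits the data.
5. **Assign all runs the same β.** Choose 0.85 unless the set supports a different common value, because the units of a depend on the exponent. Average ln ΔD − β ln |Δf| over the bins and exponentiate to obtain a.
6. **Test for remaining dependence on loading.** ΔD/|Δf|^β should be horizontal against |Δf|, and a should be unchanged over an interval that every run reaches. Where exponents differ, read off ΔD at one shared |Δf| instead.
7. **Record a, β, units and range.** Others need all four to repeat the comparison. Values around 0.1–0.3 are typical with ΔD in units of 10⁻⁶ and Δf in Hz.
8. **Check vesicle sizes before inferring softness.** Bigger vesicles also raise a, which is an empirical index and not an elastic modulus.

Verify the exponent afresh for radii outside 25–100 nm, area coverages outside about 0.03–0.5, gaps under roughly 10 nm or mobile anchors on fluid bilayers. For vesicles adsorbed directly on the sensor, keep using linear extrapolation of the low-coverage ratio.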